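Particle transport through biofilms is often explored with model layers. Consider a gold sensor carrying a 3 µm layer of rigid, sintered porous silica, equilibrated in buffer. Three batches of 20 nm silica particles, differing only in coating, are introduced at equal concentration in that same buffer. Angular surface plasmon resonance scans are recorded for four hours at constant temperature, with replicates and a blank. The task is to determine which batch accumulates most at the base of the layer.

The ordinary angle shift answers this question. In a living biofilm, loosening can lower the resonance angle for hours and mask incoming particles, which makes minimum reflectivity the better early signal. A sintered layer cannot loosen in that way, so particles replacing buffer near the gold simply raise the local refractive index and the angle.

Fit the resonance angle θ in each scan, calculate Δθ = θ(t) − θ(t₀) from the injection time t₀, and subtract the blank. The largest sustained shift, judged against replicate variation, identifies the greatest basal accumulation.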